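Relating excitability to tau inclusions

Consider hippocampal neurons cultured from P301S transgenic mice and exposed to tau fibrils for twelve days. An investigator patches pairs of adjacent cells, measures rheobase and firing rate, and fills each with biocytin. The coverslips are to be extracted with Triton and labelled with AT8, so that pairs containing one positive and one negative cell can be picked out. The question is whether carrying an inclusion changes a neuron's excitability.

A cell that is negative after extraction is not necessarily unaffected. Seeding can induce widespread diffuse and punctate AT8 staining that detergent removes. When a fraction f of controls is equally impaired, the observed difference is (1 − f) times the true one, so affecting half the controls halves the effect. Evidence for this staining is limited, its link to dysfunction is correlational, and laboratories disagree about network effects. It must therefore be checked locally.

Begin with a pilot of seeded and unseeded P301S cultures. Fix in 4% paraformaldehyde without detergent, permeabilise afterwards, and label AT8 and a neuronal marker. If negative neurons are scarce, reduce the seed dose or incubation time. Failing that, unseeded cultures become the reference, although they cannot establish cell autonomy.

Next, record from mutant and wild-type neurons, each with and without seeds.

The pilot decides the classification. If AT8 is high regardless of seeding, as can occur with viral overexpression, score cells blind as inclusion-bearing or inclusion-negative by MC1, pFTAA or extraction, with no intermediate class. If AT8 separates the cultures, stain recorded coverslips unextracted and confirm insoluble aggregates on extracted sisters. Either way, image somata and neurites with identical, sensitive settings, adding a shorter exposure for inclusions.

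For unextracted AT8, derive thresholds for somatic intensity, neuritic intensity and puncta density from identically processed unseeded P301S neurons. Their 95th to 99th percentiles are unvalidated starting points. Blind to the recordings, assign three classes: inclusion-bearing (dense somatic aggregates), early-pathology (above baseline without inclusions) and apparently unaffected (baseline in the soma and every traceable process). Also relate excitability to continuous AT8 burden.

Finally, whichever stain was used, compare classes within coverslips, vary the thresholds, and test whether negative neighbours fire like unseeded P301S neurons. If they do not, either undetected pathology or network effects could be responsible.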